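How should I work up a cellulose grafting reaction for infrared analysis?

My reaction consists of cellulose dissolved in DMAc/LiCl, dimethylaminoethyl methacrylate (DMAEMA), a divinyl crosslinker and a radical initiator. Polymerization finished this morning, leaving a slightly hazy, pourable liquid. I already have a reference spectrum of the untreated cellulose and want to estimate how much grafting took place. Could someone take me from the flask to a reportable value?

The decisive step comes before precipitation. Your haze may be crosslinked PDMAEMA microgel, with particles some 30 µm in diameter. If you go straight into water, cellulose solidifies around them and no wash will get them out. Their ester groups then count as graft, potentially making the value ten or more times too high.

1. Examine a drop under a dark-field microscope, and set aside some whole mixture.
2. Add 40 mL of DMAc/LiCl (about 6.6 wt% LiCl) to 10 mL of reaction. Exclude water, because the cellulose must stay dissolved.
3. Centrifuge for 10 minutes at approximately 1,450 × g. Pour off the supernatant and retain the pellet.
4. Put the supernatant through a sintered funnel with 10–16 µm pores. If you still see particles, use more diluent and a longer spin.
5. Pour the clear filtrate into about 500 mL of deionized water.
6. Leave the solid soaking for about five days, replacing the water at two-day intervals. Give the pellet and the whole-mixture sample the same wash.
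7. Dry all three under vacuum until their masses stop changing, then collect spectra.
8. Compute R = I(1724 cm⁻¹)/I(897 cm⁻¹), ester over glycosidic. Quote R for the filtrate's solid as a relative grafting index, and list the microgel mass separately.

The pellet should absorb at 1724, 2769 and 2824 cm⁻¹ but lack the 897 cm⁻¹ band. If that band appears, some cellulose precipitated or became crosslinked, and your filtrate may not represent the batch. The whole-mixture R reveals your own bias, for which there is no universal correction factor.

This won't work on fully set gels or undissolved cellulose, and low monomer feeds may leave too little to pellet. Fine gel and trapped chains can also persist, so R doesn't demonstrate covalent grafting. A sensible but unvalidated check is to polymerize the monomer and crosslinker separately, blend them with cellulose solution and process that as a blank. Calibrate against known blends before giving mass percentages.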